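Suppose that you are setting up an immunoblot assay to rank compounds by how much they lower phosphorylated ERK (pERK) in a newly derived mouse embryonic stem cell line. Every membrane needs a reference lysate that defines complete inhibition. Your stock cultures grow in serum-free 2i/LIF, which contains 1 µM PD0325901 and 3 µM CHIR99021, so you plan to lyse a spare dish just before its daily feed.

A scale built on that lysate could count active ERK as zero and overstate every compound's effect. In E14Tg2a cells, serum-free 2i/LIF makes pERK undetectable for roughly 4 hours, but the signal creeps back after about 8. CHIR99021 raises pERK even with the MEK inhibitor present. This recovery probably explains why NANOG still represses its own gene in 2i, although PD0325901 alone abolishes that repression.

Prepare the reference in serum/LIF with 1 µM PD0325901 and no CHIR99021, which holds pERK down for 24 hours in E14Tg2a. Allow at least two passages for adaptation. Findings vary among laboratories, and your line is new, so compare this culture with your 2i culture and with uninhibited serum/LIF at about 2 and 24 hours after feeding. Probe pERK and total ERK on one membrane. If both inhibited cultures regain signal, try more PD0325901 or more frequent feeding, and repeat the blot.

Define complete inhibition with the PD0325901 lysate once its pERK band is confirmed absent at harvest.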